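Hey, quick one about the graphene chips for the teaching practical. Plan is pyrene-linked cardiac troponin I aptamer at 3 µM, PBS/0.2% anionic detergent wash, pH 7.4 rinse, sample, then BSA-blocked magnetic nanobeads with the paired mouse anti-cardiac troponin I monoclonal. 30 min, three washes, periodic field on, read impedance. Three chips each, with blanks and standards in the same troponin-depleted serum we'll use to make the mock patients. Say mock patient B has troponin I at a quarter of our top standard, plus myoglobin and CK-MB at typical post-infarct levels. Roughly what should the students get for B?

Your standards and mock patients share the same serum, so its background and any effect on binding are already built into the curve. What B adds is myoglobin and CK-MB, and the myoglobin could well be in large excess over the troponin. Could either be read as troponin? To do that, it would have to hold beads on the chip through three washes, essentially by binding both the aptamer and the monoclonal. Neither protein is related to troponin I, and the BSA blocking limits general stickiness, so I wouldn't expect a noticeable contribution at post-infarct levels.

Have the students average their three chips and convert the response to concentration using the standard curve. The raw signal needn't be a quarter of the top standard's, because the response may be logarithmic or flatten at the high end. Once converted, B should come out at about a quarter of the top standard's concentration, give or take ordinary chip-to-chip scatter.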